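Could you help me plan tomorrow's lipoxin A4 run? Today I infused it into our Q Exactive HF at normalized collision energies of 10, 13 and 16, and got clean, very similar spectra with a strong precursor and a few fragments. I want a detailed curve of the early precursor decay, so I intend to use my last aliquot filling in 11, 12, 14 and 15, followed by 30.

Matching spectra like these arise because mediator fragmentation on the HF often barely responds to the setting until about 18, possibly because the applied energy has a floor. Filling the gaps would use your aliquot on repeats.

Keep 10 as your only low reference and compare it with replicate scans at 18 and 20. If change begins there, continue with 22, 24, 27, 32 and 40. If nothing changes, shift that cluster upward. Exclude points below the edge when fitting, and describe the decay only above it.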